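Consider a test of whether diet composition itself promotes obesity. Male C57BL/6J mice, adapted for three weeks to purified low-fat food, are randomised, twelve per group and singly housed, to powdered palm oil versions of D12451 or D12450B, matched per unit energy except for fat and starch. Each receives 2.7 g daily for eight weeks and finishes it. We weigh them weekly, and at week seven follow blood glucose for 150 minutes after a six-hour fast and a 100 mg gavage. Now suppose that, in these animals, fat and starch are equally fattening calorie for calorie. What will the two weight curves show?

We will see the curves separate, with the high-fat mice becoming heavier, even though fat and starch are equally fattening per calorie.

We might think that a fixed, fully eaten ration rules out a difference in energy intake, but we have fixed the mass of food. D12451 supplies about 4.7 kcal per gram and D12450B about 3.85, and substituting palm oil for lard hardly changes those values. Matching the other ingredients per unit energy does not make the diets equally energy dense. Our 2.7 g therefore provides about 12.8 kcal daily to the high-fat group and 10.4 kcal to the low-fat group, a difference of roughly 23%.

Over eight weeks, that adds up to about 130 extra kcal per mouse. Some will be spent on processing the food and maintaining a larger body, but storing even a quarter to a third would add roughly 4 to 5 g of adipose tissue. We should therefore expect a gap that widens to a few grams, readily visible with twelve mice per group. Any poorer glucose tolerance at week seven could likewise reflect the extra energy and adiposity.

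To test composition itself, we need equal calories, for example about 2.2 g of the high-fat diet against 2.7 g of the low-fat diet. With those rations, and under our supposition, the two weight curves should essentially overlap.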